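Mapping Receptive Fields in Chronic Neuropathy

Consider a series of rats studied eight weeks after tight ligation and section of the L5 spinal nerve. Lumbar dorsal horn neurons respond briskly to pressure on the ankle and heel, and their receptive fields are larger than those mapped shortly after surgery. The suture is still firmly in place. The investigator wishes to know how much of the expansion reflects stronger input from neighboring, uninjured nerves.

Such responses can arise through two routes. Besides the spared nerves, L5 axons can sprout just proximal to the suture, bypass it and reenter the sciatic nerve. They conduct from it by two weeks and reach the paw by three to four. Assigning the whole field to uninjured nerves may therefore exaggerate their contribution, however secure the knot.

Examine the ligature's ventral surface under a dissecting microscope. The bridge is translucent and easily missed at first, becoming white later. Its extent may vary with surgical technique.

The decisive step is to interrupt it. Map the fields, free the stump, sever it and all regrowth at the original lesion, and promptly map again. Afterward, stimulate the sciatic nerve while recording from centrally cut L5 dorsal root filaments, 30–50 µm thick, sampling most of the root. This destructive check comes last. If no filament responds, the second map represents spared input.

Report both maps. Their difference is not a pure measure of regenerated input, because cutting also silences most spontaneous L5 firing and may alter dorsal horn excitability.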